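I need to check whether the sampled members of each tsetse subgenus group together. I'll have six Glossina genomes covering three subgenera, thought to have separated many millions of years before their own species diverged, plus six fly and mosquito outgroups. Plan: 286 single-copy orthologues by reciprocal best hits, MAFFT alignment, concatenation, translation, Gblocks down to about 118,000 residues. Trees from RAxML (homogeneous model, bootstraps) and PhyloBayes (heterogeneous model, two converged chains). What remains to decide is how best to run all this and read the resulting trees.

Concatenation pools the substitutions from all 286 genes to estimate one tree. A subgenus appears as a clade when its members share changes acquired along their common ancestral branch. Here those branches are thought to span many millions of years, so about 118,000 residues should contain ample signal.

Pooling can mislead when genes have different histories through incomplete lineage sorting, but that requires branches that are short in generations relative to population size. With several tsetse generations a year, these long stems leave ample time for ancestral variants to sort. Discordance might affect the order of close species within a subgenus, but it should not change subgenus membership.

To run it, keep the MAFFT alignments in codon frame so that translation is valid, most simply by aligning each gene as protein. Record gene boundaries through concatenation and Gblocks, and give both programs the same trimmed matrix. In RAxML, use the best-fitting amino acid model, such as LG or JTT with gamma rates, and several hundred to 1,000 bootstraps. In PhyloBayes, use CAT-GTR with gamma rates, discard burn-in, and accept the two chains when maxdiff is below about 0.1 and effective sample sizes exceed about 300. Root on the mosquitoes. The heterogeneous model also guards against attraction between long branches, although the nearer fly outgroups already help with that.

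For each subgenus, look for a branch containing all its sampled members and no others. Bootstrap support of roughly 95% or more and posterior probability near 1 on that same branch would settle it. Any subgenus represented by one genome can be placed, but has no grouping to test.

I expect both methods to recover Glossina as a clade and each subgenus with multiple samples as a strongly supported group. That result can be reported directly as monophyly of the sampled members.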